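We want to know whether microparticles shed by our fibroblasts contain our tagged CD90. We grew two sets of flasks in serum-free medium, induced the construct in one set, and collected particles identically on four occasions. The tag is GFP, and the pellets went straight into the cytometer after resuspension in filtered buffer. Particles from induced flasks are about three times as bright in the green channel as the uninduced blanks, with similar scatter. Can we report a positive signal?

A hasty result would mistake a modest shift for antigen if the light came from an antibody, because antibodies can stick to microparticles that lack their target. Whether that applies here follows from the sources of the light.

For an antibody-stained particle:

Measured fluorescence = instrument background + autofluorescence + target signal + nonspecifically bound antibody.

An unstained blank accounts for the first two terms. An isotype need not stick as much as the test antibody, so it cannot reliably account for the last. Such experiments need the same antibody applied to identically processed particles from antigen-negative cells.

These particles, however, went into the cytometer in buffer alone, carrying a label made by the cells. With no antibody present, the last term is zero. The blanks supply the remaining background, which gives:

GFP signal gained on induction = induced fluorescence − uninduced fluorescence.

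The ordinary comparison with the blank is therefore right, and you can proceed as usual.

1. Confirm that both samples were acquired with the same threshold and detector settings.
2. Apply the same particle gate to both. Their similar scatter supports comparing them directly.
3. Take the median green fluorescence of each sample.
4. Subtract the matching blank from the induced value for each of the four collections.
5. Report the mean difference and its confidence interval, treating each collection as one replicate.

If the increase holds across collections, report that the microparticles carry the GFP tag of your CD90 construct. No antibody specificity control is needed. The conclusion covers the particles that your instrument can detect, since cytometers miss small or dim vesicles.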